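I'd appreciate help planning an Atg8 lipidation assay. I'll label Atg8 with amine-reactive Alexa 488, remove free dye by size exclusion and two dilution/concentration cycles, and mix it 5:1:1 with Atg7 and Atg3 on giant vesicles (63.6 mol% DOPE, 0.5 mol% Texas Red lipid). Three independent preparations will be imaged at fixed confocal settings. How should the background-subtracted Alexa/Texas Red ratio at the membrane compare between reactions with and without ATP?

The ratio should be much higher with ATP. Atg7 uses ATP to activate the exposed C-terminal glycine of processed Atg8 and passes the protein to Atg3, which joins it to the amino group of PE. Your DOPE-rich membranes provide plenty of acceptor, so green fluorescence should build up at the vesicle rim while Texas Red supplies a reference for the amount of membrane. Without ATP, Atg8 stays essentially soluble, and the background-subtracted ratio should be near zero.

The one thing that gives me pause is whether the dye could make Atg8 a poor substrate. Amine-reactive Alexa modifies lysines and the N-terminus, whereas the chemistry of conjugation uses the C-terminal carboxyl group. Interference would therefore have to be indirect, through dye obstructing enzyme binding or disturbing the fold. At a usual labelling level of roughly one dye per protein, the label is distributed over several possible sites, so many fluorescent molecules should remain usable even if some positions are unfavourable. To erase the difference, labelling would have to disable nearly all of them, and nothing in your plan suggests such heavy modification. A partial loss of activity would only dim or delay the ATP-dependent signal, and it could not create one in the control.

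The straightforward expectation holds. In each of the three preparations, you should see green rims and a clearly raised Alexa/Texas Red ratio with ATP, and little or no membrane signal without it.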